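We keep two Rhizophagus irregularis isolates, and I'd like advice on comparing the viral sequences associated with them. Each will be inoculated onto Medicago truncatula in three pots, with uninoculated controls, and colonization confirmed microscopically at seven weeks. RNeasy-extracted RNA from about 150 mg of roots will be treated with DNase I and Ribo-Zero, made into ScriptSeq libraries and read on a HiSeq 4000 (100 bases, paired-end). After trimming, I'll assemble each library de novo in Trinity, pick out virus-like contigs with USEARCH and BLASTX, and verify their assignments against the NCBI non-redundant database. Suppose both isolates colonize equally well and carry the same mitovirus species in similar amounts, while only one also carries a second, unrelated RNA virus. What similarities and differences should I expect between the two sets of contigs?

Your preparation should preserve the comparison. RNeasy loses small RNAs but retains genome-length ones, DNase I removes DNA copies, and Ribo-Zero keeps the non-polyadenylated RNA typical of mitoviruses. A double-stranded genome may be copied less efficiently, but its transcripts should still be represented.

Trinity could join unrelated plant and fungal reads into a virus-like contig. However, the same false join is unlikely to recur in three independent assemblies with continuous read-pair support, so fragmentation at low coverage is the likelier nuisance. The HiSeq 4000 can also misassign indexes, roughly 0.1–2% of reads in a pool. An abundant virus could therefore leave traces or even contigs in the wrong libraries, but at far lower depth, and uninoculated controls in the same lane would reveal that background.

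I'd expect both sets to contain closely matching mitovirus contigs, roughly 2.5–3.5 kb if complete, encoding the polymerase at similar normalized coverage, perhaps with isolate-specific substitutions. Only one set should have well-supported additional contigs matching a different viral group, provided that virus has recognizable database relatives. It may yield several contigs if segmented or incompletely assembled, so compare viral identities instead of contig counts. Both viruses should be absent from uninoculated roots, apart from any such trace leakage.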